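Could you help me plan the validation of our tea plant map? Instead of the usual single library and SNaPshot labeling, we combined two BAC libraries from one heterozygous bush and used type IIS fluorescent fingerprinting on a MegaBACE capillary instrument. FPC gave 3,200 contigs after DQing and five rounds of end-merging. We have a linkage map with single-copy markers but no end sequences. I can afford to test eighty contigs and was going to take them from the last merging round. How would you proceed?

Your instrument, like other capillary systems, reduces each clone to fragment sizes, and FPC joins clones that share enough of them. Repeats or duplications may give unrelated clones strong matches in the very first build. The DQer's stricter retries can leave these joins intact, with many clones still marked questionable (Q). Sampling by merge round would catch them only by chance.

I would therefore compute each contig's Q count over its clone count and spend most tests on the highest fractions, from about 20% upward. Skip tiny contigs with a solitary Q clone. Include contigs assigned to multiple linkage groups, especially Q-rich ones.

Keep perhaps twenty slots for random low-Q contigs and late merges. This ranking has worked unevenly across labs, so see whether it actually yields more chimeras than random picks, and broaden the search otherwise.

Screen several clones from every part of each contig with your markers. Split only when at least two clones support each of two separate locations. Try a tighter cutoff first, but if the contig survives 1e-60, trust the markers and cut manually. Finally, confirm that every piece has one location.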